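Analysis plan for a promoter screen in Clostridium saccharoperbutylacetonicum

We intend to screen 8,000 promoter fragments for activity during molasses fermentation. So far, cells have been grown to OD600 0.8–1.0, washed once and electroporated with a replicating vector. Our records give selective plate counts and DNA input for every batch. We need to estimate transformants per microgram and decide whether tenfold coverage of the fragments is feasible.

Feasibility will be judged after testing an earlier harvest. Our records describe only dense cultures and could badly understate what is attainable. In C. acetobutylicum, preparations built around early exponential cells can be orders of magnitude more efficient. That evidence is narrow and other laboratories' experience varies, so we will check it in our own strain.

The candidate preparation will be harvested at OD600 0.2–0.25 from five times our usual volume, washed twice in ice-cold anaerobic sucrose-phosphate buffer and concentrated 200-fold. Comparators will be harvested at 0.5 and 0.9, washed identically and adjusted to the same final cell concentration. We will repeat each with independent cultures and one plasmid stock suited to this host's restriction systems. Recovery time will be fixed, since extra cell division would masquerade as better uptake.

The outcome will be colonies divided by the product of DNA mass in micrograms and the fraction of the entire transformation plated. We will compare log efficiencies, adopt the best density and then assess whether 80,000 transformants are practical, treating counts as upper limits on independent clones.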